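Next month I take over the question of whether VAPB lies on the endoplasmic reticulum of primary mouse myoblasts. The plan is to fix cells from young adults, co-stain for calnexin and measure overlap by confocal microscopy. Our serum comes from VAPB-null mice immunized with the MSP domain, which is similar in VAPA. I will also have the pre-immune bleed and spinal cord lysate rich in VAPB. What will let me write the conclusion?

I need to see the staining vanish when VAPB alone is missing. VAPA is also an ER protein, so calnexin overlap would fit either. A blank pre-immune bleed says nothing about antibodies that arose afterward. Nor does the serum's origin settle it: GGA3-null mice immunized with conserved GGA3 material yield serum that binds GGA1 on denaturing blots, although they make GGA1.

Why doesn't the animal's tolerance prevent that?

The reason is unknown. The binding on blots is established, but its extension to other families or fixed cells is not, so I have to test my own serum in my own assay.

First, I'll blot these very myoblasts beside spinal cord and probe for every family member. I'll load 25 µg of lysate next to 2–8 ng of purified standards, adjusting until they bracket my signals. Spinal cord cannot tell me what myoblasts express. If they have little VAPB and much VAPA, a beautiful network could be almost all VAPA. If VAPB is undetectable, I'll try cells that make plenty.

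Second, I'll assign bands in a tissue expressing both. The VAPB band must vanish in the VAPB knockout. One that survives, fades in a VAPA heterozygote and disappears in VAPA-null material is VAPA. If I can't get that material, the assignment stays provisional.

Third comes the deciding test, even with a spotless blot. I'll stain and image wild-type and VAPB-null myoblasts identically. I'll also blot both for the paralogs, since a drop in VAPA could dim the staining and fool me.

If cross-reaction gets in the way, adsorption against purified VAPA is worth trying, followed by all three checks to learn whether it helped. The serum remains usable for blots if the assigned bands separate.

I'll write that VAPB is on the ER only once the network disappears in null cells with unchanged paralogs. Until then, I'll write that the serum labels the ER, with VAPA a possible source if expressed.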